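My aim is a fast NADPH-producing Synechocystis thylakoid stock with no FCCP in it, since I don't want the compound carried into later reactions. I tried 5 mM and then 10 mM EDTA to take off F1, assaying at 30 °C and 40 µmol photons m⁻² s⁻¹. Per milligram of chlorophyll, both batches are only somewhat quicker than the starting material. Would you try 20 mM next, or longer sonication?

I would keep 10 mM and replace the phycobilisomes that the EDTA has removed. Your lamp is far from saturating, so those antennae matter. Harsher treatment is likely to shed more of them, offsetting whatever extra F1 it releases. Without them, expect only around a third more activity. With them, you can hope for about double, comparable to FCCP.

First, isolate phycobilisomes from Triton-treated lysate on a sucrose step gradient in 0.8 M potassium phosphate, pH 7.0, taking the blue band between 0.75 and 1.0 M sucrose.

Wash your stripped membranes twice in EDTA-free buffer containing 10 mM MgCl₂. At 5 µg chlorophyll/mL, add enough of the blue fraction to provide about 18 µg/mL phycocyanin and 9 µg/mL allophycocyanin. Allow 20 minutes of binding in the dark at room temperature, then keep the pellet. Try larger additions until activity stops responding.

Reconstitute some unstripped material as well, and test disposable aliquots with 2 mM ADP, with and without 5 µM FCCP. The doubling is not established across light levels, so make that FCCP rate your target. If you remain below it, blot for F1 and phycobiliproteins, and consider membrane damage.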